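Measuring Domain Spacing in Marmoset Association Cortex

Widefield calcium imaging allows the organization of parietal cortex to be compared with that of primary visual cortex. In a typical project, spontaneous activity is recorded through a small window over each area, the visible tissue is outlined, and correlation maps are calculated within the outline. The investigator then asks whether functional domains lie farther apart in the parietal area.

The customary comparison of best-fitting wavelet wavelengths can mislead, because an outlined region of featureless correlation also yields a realistic, repeatable value, apparently from its edges. Each outline therefore needs its own blank. Fill it with constant correlation and apply the identical fit, substituting a smooth, nonperiodic decay with matched noise if the analysis removes the mean. For each area, test data against blanks, paired by marmoset. Compare spacings only when both areas display recurring patches and differ from their blanks. Failure leaves that area's spacing undetermined without proving that domains are absent.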